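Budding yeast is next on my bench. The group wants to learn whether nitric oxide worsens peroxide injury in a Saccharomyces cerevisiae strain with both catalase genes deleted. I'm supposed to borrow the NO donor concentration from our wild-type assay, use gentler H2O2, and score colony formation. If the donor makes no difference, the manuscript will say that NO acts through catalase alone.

One borrowed concentration can't support that sentence. In E. coli without catalase, 0.6 mM DEA NONOate fails to increase peroxide killing, while 0.06 mM succeeds through a second pathway. Wild type responds better to the larger amount, so optimizing there picks the wrong dose for the mutant. Whether yeast behaves this way isn't established, and I'll have to look.

First I need an H2O2 level that arrests my mutant while leaving it viable. Then comes the essential addition: a tenth of our donor concentration, run beside the full concentration and none, with matching tubes lacking peroxide. I'll titrate on survival in our own medium, because acidity and escaping gas change the NO exposure.

My benchmark is the surviving fraction with donor alone times that with peroxide alone. A combination must undershoot it by more than my replicates vary.

Two negatives would send me to more doses of both agents and more time points, and still wouldn't prove catalase the only target. Otherwise I'll keep the full concentration if it sensitizes, and move down if only the tenth does.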